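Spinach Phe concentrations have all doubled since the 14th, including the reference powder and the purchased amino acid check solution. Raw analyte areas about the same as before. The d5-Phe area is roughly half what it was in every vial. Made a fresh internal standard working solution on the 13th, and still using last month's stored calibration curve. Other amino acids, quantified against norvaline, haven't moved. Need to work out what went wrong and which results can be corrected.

The d5-Phe working solution made on the 13th is almost certainly about half strength. That doubles every Phe/d5-Phe ratio, and the stored curve reads this as twice the concentration. The doubled check solution, steady analyte areas and unchanged norvaline results all fit.

The possible causes, likeliest first, are these:

- The dilution was wrong, through the pipette setting, final volume or assumed stock concentration. Check the preparation record and remake it.
- The stock was different, incompletely dissolved or not mixed after thawing. Check the vial and lot, and mix thoroughly or prepare new stock.
- Less is being added per sample. This is only plausible if d5-Phe is added separately from norvaline, in which case check the volume and pipette.

To separate them, spike the check solution in triplicate with the suspect solution, a fresh dilution of the same stock and, if any remains, the old solution. If the fresh dilution restores the area, the fault was in the preparation on the 13th. If it's still low, test newly weighed stock and the addition volume.

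Keep the suspect solution, because it offers the cleanest correction. Make fresh calibrators with it, at the volume the samples received, and reprocess the affected runs. Its true concentration cancels out.

- Phe results using that solution should all be recoverable. Go by preparation records rather than injection dates, including anything extracted on the 13th.
- If none remains, multiply each batch by the check solution's expected value divided by its measured value, about 0.5, provided the curve is linear with a negligible intercept. Confirm independently that the reference powder returns to its usual range.
- Earlier Phe results and those quantified against norvaline can stand.

Re-extract a few samples to verify the correction, along with any batch whose controls still fail. Keep the original values and flag anything already reported. From now on, recalibrate with each new internal standard solution and compare it against the old one before use.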